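A protein chemist would naturally assume that a sample showing nothing for a week will never aggregate. Yet some α-synuclein variants, left unshaken with lipid vesicles, keep a fibril-sensing dye dim for that long and then far outshine the normal protein. Nobody knows why they wait.

Someone selecting sugar-binding proteins displayed on phage might likewise give up after the customary three or four rounds. Rare binders can need six or more to become common enough to find, possibly because they bind weakly and their phages multiply slowly.

In both cases, a stopping point that suits quick responders makes slow ones look like nonresponders.

**Exercise**

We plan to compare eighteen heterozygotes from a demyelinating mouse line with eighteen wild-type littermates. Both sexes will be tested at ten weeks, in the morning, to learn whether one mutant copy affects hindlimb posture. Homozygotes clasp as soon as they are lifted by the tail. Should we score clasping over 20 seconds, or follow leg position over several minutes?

**Solution**

Twenty seconds suits the homozygotes, and a limit fitted to the fastest cases can expire before others begin. The heterozygotes correspond to the slow variant or rare binder, and time suspended to days of incubation or rounds of selection. Because the awaited signal is a defect, missing it would make one mutant copy seem harmless.

Follow leg position. The analogies cannot tell us for how long, but in this kind of mild neuropathy the legs can remain apart for a minute or two before drifting together, while most wild types hold them apart for six. Obtain ethical approval and film one unbroken six-minute suspension, ending it if the mouse is distressed. Have a blinded observer measure the angle between the hindlimbs at 1–2 and 4–5 minutes, with the second window as the primary outcome.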